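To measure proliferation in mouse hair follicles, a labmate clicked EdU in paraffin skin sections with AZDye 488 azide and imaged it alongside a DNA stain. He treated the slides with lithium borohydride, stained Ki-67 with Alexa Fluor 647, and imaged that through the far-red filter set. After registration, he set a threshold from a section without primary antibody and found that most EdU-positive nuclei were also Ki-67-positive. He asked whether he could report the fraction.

Double-positive counts like these come from outlining each nucleus and reading its intensity in two aligned images. They become misleading when the later marker is recorded in the channel already used for EdU. Clicked AZDye 488 stays bright after borohydride, so a subsequent green antibody would appear to stain the labeled nuclei regardless of their protein content.

Here, Ki-67 was detected with Alexa Fluor 647. The EdU is presumably still glowing in green, but that channel is well separated from far red and does not contribute to his Ki-67 measurement. His ordinary reading of the images is sound, and he has no reason to reorder the staining or add another bleach.

He should divide the number of nuclei positive for both signals by the number positive for EdU, using the threshold he has already set. After the usual look at alignment and nuclear outlines, he can calculate that fraction for each mouse and report it as the share of labeled follicle cells with detectable Ki-67 at collection.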